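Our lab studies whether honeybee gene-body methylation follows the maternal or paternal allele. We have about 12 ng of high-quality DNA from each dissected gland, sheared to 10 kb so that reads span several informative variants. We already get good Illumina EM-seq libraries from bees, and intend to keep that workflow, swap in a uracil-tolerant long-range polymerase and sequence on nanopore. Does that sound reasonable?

What stands out is the combination of 10 kb fragments and only 12 ng. Each strand is tens of times longer than an Illumina insert, yet one break still stops it from amplifying, and you have few to spare. Your routine denaturation in 20% formamide at 85 °C will give a library, but a smaller one than you could have, probably through heat damage.

Use 80 °C and about 67% formamide for these samples. Take the TET2/BGT-protected DNA off the beads in 6.6 µL, top up to 20 µL with 13.4 µL formamide, heat for 10 minutes and snap-chill. Then go straight into the normal 100 µL deamination. It looks like a lot of solvent, but APOBEC handles it without another bead step. Purify after deamination, run your long PCR and remove the short products.

This has little validation beyond human cultured cells, so try one bee sample both ways with matching cycle numbers. Look for higher yield, fewer duplicates at equal depth, a fully converted unmethylated spike-in and agreement with your Illumina calls.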